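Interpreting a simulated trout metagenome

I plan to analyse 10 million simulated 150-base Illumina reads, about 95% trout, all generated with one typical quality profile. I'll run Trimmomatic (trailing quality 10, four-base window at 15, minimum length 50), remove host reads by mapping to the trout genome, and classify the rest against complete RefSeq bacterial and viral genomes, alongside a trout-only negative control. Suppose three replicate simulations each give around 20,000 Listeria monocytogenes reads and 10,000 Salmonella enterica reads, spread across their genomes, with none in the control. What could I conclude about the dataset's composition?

The obvious reading is that the dataset contains both Listeria monocytogenes and Salmonella enterica, at about two Listeria reads for each Salmonella read. Genome-wide coverage and a clean trout-only control argue against misassigned host reads or matches to a few conserved genes.

Trimming could distort that ratio if one species had poorer reads. Here, however, every read comes from the same quality profile, and these Trimmomatic steps act on quality scores and length, so each species should lose about the same fraction. The settings are also mild, and could hardly erase an organism or create a twofold difference.

The reading holds. Both species are present, with Listeria accounting for about 0.2% of the starting reads and Salmonella about 0.1%, or roughly 4% and 2% of the 500,000 non-trout reads. These are shares of reads. Because the genomes are roughly 2.9 and 4.8 Mb respectively, the ratio in genome copies is a little over three to one. The remaining non-trout reads are not accounted for by these two assignments.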